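Can a cell vanish from a count without leaving the sample? Sensory neurons can. After a large dose of fluorescent vector, some lose the Nissl stain by which we recognise them, perhaps because overexpression upsets protein synthesis. They glow brightly, yet go uncounted.

Neutrophils can too. Isolating them from blood releases some of their myeloperoxidase, and an analyser that relies on this enzyme calls the paler ones monocytes. In each case, what we do to the cells weakens the evidence of what they are.

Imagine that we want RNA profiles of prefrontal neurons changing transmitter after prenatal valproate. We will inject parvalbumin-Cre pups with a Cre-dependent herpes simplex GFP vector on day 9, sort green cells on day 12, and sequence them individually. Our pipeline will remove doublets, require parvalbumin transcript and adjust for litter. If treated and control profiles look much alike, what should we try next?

Notice that admission to the dataset depends on something the treatment can suppress, so the cells that change most are the likeliest to be refused. The transcript filter does what the Nissl stain and the enzyme gate did. We could capture switched neurons, delete them as contaminants, and conclude either that valproate does little or that the virus cannot reach them.

You might object that a silent gene should mean no Cre. Yet in these neonatal mice, neurons can contain Cre after recently losing both marker transcript and protein. We don't know why, but it lets a prompt, fast virus label them without a reporter allele.

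So first reanalyse all good-quality green cells, with no parvalbumin requirement. Then stain treated and control tissue for Cre and parvalbumin on day 9. Stable Cre counts with a greater marker-negative fraction would show that the affected cells are accessible. If Cre is missing from them, move the injection earlier.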